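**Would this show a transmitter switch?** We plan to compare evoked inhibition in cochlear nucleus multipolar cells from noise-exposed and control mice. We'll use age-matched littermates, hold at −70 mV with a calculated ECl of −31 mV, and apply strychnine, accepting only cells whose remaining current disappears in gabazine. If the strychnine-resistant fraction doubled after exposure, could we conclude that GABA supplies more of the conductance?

**Best answer**

Most people would ask about incomplete strychnine block, but your gabazine criterion covers that.

My concern is that every comparison passes through one fixed setting. When the things compared respond differently to that setting, their apparent sizes partly reflect how well it suits each. Newborn pituitary cells, for example, far outdo adult cells at forming organoids, yet a medium developed for adults hides the advantage.

Your shared medium, so to speak, is −70 mV. GABA-A and glycine currents in one dialysed cell can reverse 10–15 mV apart, with GABA near −65 mV despite your calculated ECl. That would leave just 5 mV of driving force and understate its share. If that reversal were only 5 mV more positive in exposed mice, the GABA current would double with no added conductance. You could report a switch that never occurred.

The separation has no established cause, and results elsewhere are mixed, so measure it in both groups. In every cell, evoke responses from −105 to +15 mV in randomised 10 mV steps, then repeat in strychnine. Correct for junction potential and series resistance, and subtract at matched voltages to obtain glycine. Note both zero crossings, take slopes at −60 mV, and compare g_GABA/(g_GABA + g_gly) between groups.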